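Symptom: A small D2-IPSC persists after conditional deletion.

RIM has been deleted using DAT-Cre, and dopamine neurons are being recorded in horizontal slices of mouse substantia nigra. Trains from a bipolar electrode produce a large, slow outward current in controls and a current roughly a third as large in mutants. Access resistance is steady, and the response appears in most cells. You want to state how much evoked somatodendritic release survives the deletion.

Likely cause: Some of the current comes from norepinephrine axons, which the electrode activates and the deletion spares. Expect a minor share in controls but possibly about half in mutants, so the raw ratio runs high. Both inputs use D2 receptors, which means neither sulpiride subtraction nor agonist normalization removes the error. Evidence on the size of this share is limited, and it may depend on region and electrode, so determine it on your own rig.

Remedy: Put both genotypes through the same sequence, with a new slice for every cell.

1. Block AMPA, NMDA, GABA-A and GABA-B receptors. Allow at least five minutes after break-in.
2. Deliver a fixed train every minute, such as five 250 µA pulses at 40 Hz. Call the mean of three stable peaks B.
3. Wash in the α2 agonist UK14,304 at 1 µM for about eight minutes to inhibit the norepinephrine axons. Call the mean of three steady-state peaks U.
4. Replace it with the α2 antagonist idazoxan at 1 µM for about eight minutes, and average three more peaks. They should climb back toward B.
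5. Average by mouse, then by genotype. The corrected percentage is 100 × mean U(mutant) / mean U(control). Bootstrap mice for its confidence interval, and give the ratio of B values as well.

Verification: Look for a similar B − U in both genotypes and a greater (B − U)/B in mutants. Matching fractional losses point toward rundown or a drug effect on dopamine neurons. Make sure tetrodotoxin and sulpiride each eliminate the residual current. Test postsynaptic sensitivity separately with 1 and 10 µM dopamine, dividing currents by capacitance.

Interpretation: You have measured UK14,304-resistant transmission, which may not track release linearly. The drug may leave some axonal input, and it cannot reveal whether those axons release norepinephrine or dopamine. Because some RIM may persist, a surviving current does not establish RIM-independent release.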